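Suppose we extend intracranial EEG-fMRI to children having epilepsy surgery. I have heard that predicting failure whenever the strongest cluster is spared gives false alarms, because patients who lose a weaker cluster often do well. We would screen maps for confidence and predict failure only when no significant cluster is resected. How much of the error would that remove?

A map can contain several clusters, so a cavity that spares the strongest either takes a weaker one or misses them all. Let w be the fraction of these maps with a weaker cluster resected, b their good-outcome rate, and a the good-outcome rate when all are missed.

Every good outcome makes a failure prediction wrong, so the pooled error rate is w·b + (1 − w)·a. Restricting predictions leaves a. The reduction is therefore w·(b − a), at the price of leaving the fraction w unpredicted.

Retrospectively, in adults at 3 T, pooling makes roughly four in ten failure predictions wrong, and b exceeds a. Carrying that inequality over to children is the assumed step. The groups also involve different patients and operations, and results differ between labs, so no particular reduction can be promised.

Estimate w, a and b from your own screened children after more than a year, counting each once and recording resection size. Compare only peak-removed with all-missed maps, label the others indeterminate, and hold back individual predictions until that check supports them.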